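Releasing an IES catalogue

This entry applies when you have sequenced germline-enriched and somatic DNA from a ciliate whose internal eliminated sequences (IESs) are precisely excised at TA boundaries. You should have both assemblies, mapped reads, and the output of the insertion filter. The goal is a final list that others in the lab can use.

1. Retain rejected insertions. IESs separated by very few retained bases align as one gap and generally fail single-deletion tests.
2. Add uncalled sites with excess read-alignment ends, reassembling if necessary, since reads bypass the filter.
3. Search each germline segment for two nearby somatic TAs and their spacer, even one base long. This marks the possible division.
4. Accept two TA-bounded parts only if each reaches your minimum confident length and their removal restores the somatic sequence exactly, because short matches arise by chance.
5. Verify with spanning reads before release, as this splitting rule is unbenchmarked.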